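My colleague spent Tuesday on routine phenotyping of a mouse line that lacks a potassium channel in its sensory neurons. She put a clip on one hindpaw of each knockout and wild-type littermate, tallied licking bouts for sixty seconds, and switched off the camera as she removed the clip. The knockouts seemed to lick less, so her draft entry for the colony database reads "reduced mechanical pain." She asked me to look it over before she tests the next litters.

The entry should wait. Mice in greater pain can also lick less, probably because shaking the paw leaves less opportunity. That explanation is unproven, so she should time both behaviors in her videos and plot them against each other for each mouse. For the next litters, she should make shaking a main outcome and score about five minutes after removal. Extra shaking, followed by licking that continues after littermates have settled, would indicate heightened pain. Her label holds only if responding falls, nothing replaces it, and the knockouts move normally.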